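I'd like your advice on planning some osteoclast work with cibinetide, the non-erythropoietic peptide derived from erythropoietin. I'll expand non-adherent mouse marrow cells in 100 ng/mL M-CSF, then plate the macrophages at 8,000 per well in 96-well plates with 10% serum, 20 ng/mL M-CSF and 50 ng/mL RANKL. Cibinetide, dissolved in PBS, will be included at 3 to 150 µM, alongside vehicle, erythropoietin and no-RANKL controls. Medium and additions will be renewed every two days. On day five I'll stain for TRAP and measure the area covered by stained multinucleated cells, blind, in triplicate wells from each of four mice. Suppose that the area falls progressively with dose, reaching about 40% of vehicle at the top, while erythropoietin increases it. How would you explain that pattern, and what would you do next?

The most likely explanation is that cibinetide directly inhibits RANKL-driven osteoclast formation, while erythropoietin promotes it. I would next establish which stage is inhibited and which receptor is needed.

Opposite effects are reasonable because cibinetide mimics the face of erythropoietin's helix B that points away from the classical receptor dimer, and it does not activate that dimer. It is proposed to act through a complex of the erythropoietin receptor and CD131, although your pattern alone would not identify the receptor. Your cultures contain few osteoblasts or stromal cells and receive ample RANKL, which favours an action on the precursors themselves.

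Could the top doses simply be killing cells? That is unlikely for a small, hydrophilic peptide in PBS. At 150 µM it adds negligible osmolarity, and any accompanying acid is small beside the medium's buffering. Substantial cell loss would also be apparent in the wells you are already imaging, whereas inhibited differentiation should leave plenty of mononuclear cells.

For the follow-up, add cibinetide only during the first two days or only during the last three, and count total nuclei and nuclei per osteoclast. Measure Nfatc1, Dcstamp and Ctsk expression to help separate commitment from fusion, and test resorption on bone slices. Then compare wild-type and CD131-deficient precursors, including a scrambled peptide. Finally, combine cibinetide with erythropoietin to see whether it offsets the stimulation, analysing each mouse as one replicate.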